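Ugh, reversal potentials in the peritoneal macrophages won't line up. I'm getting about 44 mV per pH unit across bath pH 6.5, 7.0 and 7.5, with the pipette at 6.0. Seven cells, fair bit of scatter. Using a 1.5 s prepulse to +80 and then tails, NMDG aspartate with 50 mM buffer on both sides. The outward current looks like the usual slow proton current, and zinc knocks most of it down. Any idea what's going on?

Most likely your prepulse is depleting protons inside the cell. At bath pH 7.5 it drives the most current, raising internal pH and pulling reversal positive, which flattens the slope. Differences in cell size and current then add scatter. Ideal values are about −29, −58 and −87 mV.

1. Test depletion first by comparing 0.3 and 1.5 s prepulses in one cell at pH 7.5. If reversal is more negative after the short one, that's your cause. Use a prepulse only 20 to 30 mV above threshold at each pH, wait 20 to 30 s between sweeps, and use 100 mM MES inside with low access resistance.

2. Leak pulls the apparent reversal toward zero, which also flattens the slope. Reanalyze your existing traces using only the decaying part of each tail, and see whether the worst cells had the poorest seals or the smallest tails.

3. The pH at the membrane may not be what you intend. Allow five minutes of dialysis, exchange the bath fully, and use MES at 6.5, since HEPES buffers poorly there. Returning to pH 7.0 at the end will expose drift.

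Fit each cell separately, because constant voltage offsets add scatter without changing its slope. Anything from the low 50s up is respectable. If it stays near 44, measure reversal from the zinc-sensitive tails to exclude a second conductance. Genuine proton currents can give a slope this shallow when tails are small, so don't reject cells on that alone. In those cells, support identity with zinc block and a reversible rise in activation threshold of about 40 mV per unit of bath acidification.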